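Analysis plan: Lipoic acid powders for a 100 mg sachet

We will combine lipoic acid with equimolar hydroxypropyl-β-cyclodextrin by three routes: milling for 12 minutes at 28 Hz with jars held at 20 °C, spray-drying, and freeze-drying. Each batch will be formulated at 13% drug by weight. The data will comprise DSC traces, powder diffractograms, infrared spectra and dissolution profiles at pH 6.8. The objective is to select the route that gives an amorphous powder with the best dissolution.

Intact drug content will be established before any other result is interpreted. Even short, cooled milling can remove roughly 40% of lipoic acid, probably through impact heating and shear, while leaving solid-state data that resemble successful complexation. That magnitude is not established across milling conditions, so every batch will be assayed.

Three portions per batch and an unmilled control will be sonicated in 1:1 methanol and water, filtered, and analyzed by HPLC at 215 nm. Loading, L, is intact drug mass over powder mass. Recovery is L/0.13, adjusted for moisture. Low recovery will trigger longer extraction and analysis of equipment rinses.

Each vessel will receive 100/L mg of powder, because a uniform 769 mg would make missing drug appear to be undissolved drug. Final solution and residue must together account for the dose.

Routes will be ranked first by recovery, then by amorphous character and dissolution rate. A route with substantial loss will be dropped, since compensating with a heavier fill increases both cyclodextrin and any degradants.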